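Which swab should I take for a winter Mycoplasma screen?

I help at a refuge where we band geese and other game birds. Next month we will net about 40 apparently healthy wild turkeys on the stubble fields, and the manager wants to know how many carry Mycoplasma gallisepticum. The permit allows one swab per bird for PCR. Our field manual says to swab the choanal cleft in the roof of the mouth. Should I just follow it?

Most people would start with the upper airway, as your manual does, and here they would be right.

That habit causes trouble when you are looking for Mycoplasma carriers among healthy wild geese. Their mycoplasmas are associated with the cloaca and reproductive tract, in the wild as well as on farms, so a throat swab misses most carriers and the single swab should be cloacal. You are catching turkeys, however, and M. gallisepticum inhabits their respiratory tract. The reason for changing sites does not apply.

Have a helper hold the bird, open its beak, and gently rotate a sterile synthetic swab along the choanal cleft, avoiding any food. Put the swab in the medium your laboratory recommends, keep it cold, and deliver or freeze it the same day. Ask for an M. gallisepticum PCR with an internal amplification control.

Give the manager the number positive out of the number tested, labelled as choanal results from wild turkeys. Explain that a positive shows the organism's DNA was present and does not by itself mean that the bird is ill.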